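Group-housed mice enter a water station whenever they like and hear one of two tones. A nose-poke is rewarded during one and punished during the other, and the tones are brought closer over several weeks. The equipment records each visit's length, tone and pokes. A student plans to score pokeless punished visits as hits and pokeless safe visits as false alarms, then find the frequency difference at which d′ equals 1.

**1. Why would scoring every visit overestimate the threshold?**

Mice often dash through, probably without meaning to drink. These visits count as withholding under either tone, which inflates false alarms and squeezes the two rates together. Sensitivity appears lower, so d′ reaches 1 only at a wider separation.

**2. How should the student decide which visits count?**

She should draw histograms of safe-visit length, with and without pokes, ideally from before punishment began. A narrow, early, almost pokeless peak marks the dashes. She fixes a cutoff just beyond it before seeing any d′, then removes everything shorter, whatever the tone or response. Longer pokeless visits stay. If no such peak appears, or trials require deliberate initiation, she skips the filter.

**3. Why must she present the unfiltered threshold too?**

A mouse may recognise the punished tone and leave at once, so the filter can delete true hits. A larger share of short visits under that tone suggests this is happening. Filtering should mostly lower false alarms, and she should distrust it if hits collapse. Neither threshold is ground truth.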